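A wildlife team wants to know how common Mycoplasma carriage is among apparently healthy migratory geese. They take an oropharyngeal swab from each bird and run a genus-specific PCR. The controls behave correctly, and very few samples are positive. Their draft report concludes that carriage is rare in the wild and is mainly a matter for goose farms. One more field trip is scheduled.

**1. Does the conclusion follow from the results?**

No. The results describe only the throat. Mycoplasmas of geese are associated with the cloaca and reproductive tract, and a bird need not be farmed or sick to carry them there. Most of a flock may be positive at the cloaca while hardly any throats are.

**2. What should the team do on the remaining trip?**

They should take cloacal swabs, gently rotating a sterile synthetic tip against the wall 1–2 cm inside the vent. Swabs go into PCR-compatible medium, stay cool, and are frozen the same day at −20 °C or colder. The genus 16S PCR needs an internal control to reveal faecal inhibition. Positives are identified with species assays, starting with M. anserisalpingitidis, or by sequencing if none matches.

**3. How should they report and check their findings?**

They should divide positives by birds tested, separately for each host species and swab site. Because the supporting evidence is limited, they should also sample some birds at both sites, where permitted, and compare cloaca-only with throat-only positives.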